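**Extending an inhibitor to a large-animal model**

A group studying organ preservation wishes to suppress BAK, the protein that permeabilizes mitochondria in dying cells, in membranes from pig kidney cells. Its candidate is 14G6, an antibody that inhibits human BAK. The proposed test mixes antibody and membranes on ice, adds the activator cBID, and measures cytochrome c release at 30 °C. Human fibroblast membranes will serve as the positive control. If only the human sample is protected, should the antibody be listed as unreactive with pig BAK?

That result would not justify the listing. In fibroblast membrane fractions, 14G6 inhibits human BAK after a period on ice, yet must be pre-incubated at 30 °C to bind and inhibit mouse BAK efficiently. A cold test can thus make it appear human-specific while the positive control works perfectly. Whether pig BAK shares this requirement is an open question, but if it does, the group would discard a usable reagent. The test should therefore compare two binding temperatures.

1. Divide the pig membranes into matched sets, one for ice and one for 30 °C. Do the same with the human membranes.
2. In every set, prepare tubes for antibody plus cBID, cBID only, antibody only and neither. The last reveals any effect of warming itself.
3. Add the antibody first, using the same dose and time at both temperatures. A reasonable start is 5 µg per 50 µL for 30 minutes. On human BAK, the chance to bind is lost once the protein is activated.
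4. Add cBID to the designated tubes and assay all sets together at 30 °C.
5. Compare each antibody-treated reaction with the antibody-free reaction from the same species and pre-incubation temperature.

Examine the tubes without cBID first. Heat can activate BAK, as 43 °C does for the human protein. If the warm step alone causes release, repeat the experiment with a shorter or cooler one.

If those controls are quiet and the human membranes are protected, the pig samples decide the matter. Equally good inhibition at both temperatures means that ice can stay. Poor inhibition at both calls for a longer pre-incubation, then more antibody, and a direct binding measurement, such as a native gel shift, before any verdict of non-reactivity. If inhibition is clearly stronger after warming, adopt the warm step and report the temperature alongside the species reactivity.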